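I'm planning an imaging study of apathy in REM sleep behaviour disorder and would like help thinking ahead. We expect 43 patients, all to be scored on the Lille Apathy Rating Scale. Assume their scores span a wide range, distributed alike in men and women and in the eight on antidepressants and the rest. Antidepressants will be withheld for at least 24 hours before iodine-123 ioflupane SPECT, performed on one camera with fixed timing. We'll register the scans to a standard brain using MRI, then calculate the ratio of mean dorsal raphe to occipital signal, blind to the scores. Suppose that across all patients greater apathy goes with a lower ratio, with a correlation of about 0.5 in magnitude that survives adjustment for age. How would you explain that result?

The obvious reading is that more apathetic patients have less serotonin transporter available in the raphe region, where ioflupane binding mainly reflects that transporter.

What could undo this is residual antidepressant. Twenty-four hours is too short to clear many of these drugs, so some of your eight treated patients may have artificially low ratios. To create the correlation, however, those patients would also have to be the more apathetic ones, and their scores are distributed like everyone else's. Blockade would therefore lower ratios across the whole apathy range, adding scatter and tending to weaken the relationship. Sex is similarly balanced, age has been adjusted for, and the common camera, fixed timing and blinding guard against measurement bias.

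The straightforward reading holds. Apathy tracks lower transporter availability in the raphe region, with about a quarter of the variance shared. This fits the idea that serotonergic dysfunction contributes to reduced motivation in REM sleep behaviour disorder, although a correlation at one time point does not establish cause.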